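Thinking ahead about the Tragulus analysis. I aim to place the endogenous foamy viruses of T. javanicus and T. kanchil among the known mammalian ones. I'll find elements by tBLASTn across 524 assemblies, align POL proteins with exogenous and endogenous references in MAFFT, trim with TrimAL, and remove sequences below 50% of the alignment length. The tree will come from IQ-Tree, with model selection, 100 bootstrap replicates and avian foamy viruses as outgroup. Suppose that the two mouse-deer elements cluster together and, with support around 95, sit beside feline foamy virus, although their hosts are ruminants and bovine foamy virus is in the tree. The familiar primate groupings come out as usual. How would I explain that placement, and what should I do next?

Strict cospeciation would put your mouse-deer elements beside bovine foamy virus, so it is worth asking whether processing could have moved them. Endogenous copies accumulate frameshifts and substitutions, tBLASTn can return fragments, and trimming can discard informative sites. Together with a distant avian outgroup, that could encourage long-branch attraction. However, POL is long and conserved, your filter removes the worst fragments, and the usual primate groupings argue against gross misalignment. I would worry mainly if the mouse-deer branches were unusually long.

Contaminating cat virus is less plausible still. It would have to affect both assemblies and should be nearly identical to modern feline sequences.

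The likeliest explanation is ancient cross-species transmission of a virus related to the feline lineage into a mouse-deer ancestor. The tree does not establish that cats were the donor, since an unsampled host could have supplied both lineages.

Next, compare your tree with one constrained to group the ruminant viruses, using an approximately unbiased test, and build separate Gag and Env trees to check for recombination. Then examine the flanks in both species. A shared insertion site would confirm integration before they split, and divergence between paired LTRs would give a rough age.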